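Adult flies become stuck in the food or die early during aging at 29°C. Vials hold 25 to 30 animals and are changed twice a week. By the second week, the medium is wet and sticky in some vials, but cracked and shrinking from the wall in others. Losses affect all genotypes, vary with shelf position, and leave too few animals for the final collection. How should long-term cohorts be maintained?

Keep 15 to 20 flies per vial and transfer them to fresh food every two days, or Monday, Wednesday and Friday at minimum. Wet vials usually reflect larval churning and microbial growth, both rapid at 29°C, while cracking and shelf effects point to uneven humidity and airflow.

1. Collect adults over 24 to 48 hours, allow two days for mating, then separate the sexes. Mated females still lay fertile eggs, so use males if the question permits.
2. Hold humidity near 60%, using a water tray if necessary. Log temperature and humidity on each shelf, since an extra degree or two shortens survival considerably.
3. Keep vials away from the fan, mix genotypes within trays, and rotate positions at each transfer.
4. Use food under two weeks old, warmed to room temperature and free of condensation, without live yeast.
5. Lay vials on their sides so weak flies don't fall into the food, and flip without CO2.
6. Record deaths at every transfer, censoring escapes and accidental losses.

If stickiness persists without larvae, suspect bacteria and start from bleached embryos. Set up about 50% more flies than the final collection requires until survival is known. Even healthy stocks often decline by three to four weeks at 29°C, so if losses continue on good food, collect earlier or age at 25°C where the design allows.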